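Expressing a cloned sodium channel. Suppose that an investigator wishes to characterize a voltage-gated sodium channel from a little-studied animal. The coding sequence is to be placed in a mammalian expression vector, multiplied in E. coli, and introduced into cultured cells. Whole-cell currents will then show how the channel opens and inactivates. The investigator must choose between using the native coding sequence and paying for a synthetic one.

Some channel genes rearrange in bacteria even after routine codon optimization. Poison frog NaV1.4 genes do so in pcDNA3.1, yet are stable and functional when recoded to differ maximally from the original DNA. The mechanism remains unsettled, and the remedy is not established for other genes.

The choice therefore begins with a stability check. Grow about ten clones both normally and at 30 °C in a strain for unstable DNA, including a stable control with the same backbone. Regrow at preparation scale, digest, and fully sequence the apparently intact clones. Keep a construct that stays correct, verifying every preparation if it needs the gentler conditions. A rearranged control calls for attention to strain and handling.

When the channel construct alone fails under both conditions, ordinary optimization risks a second synthesis bill. Obtain the native sequence directly from cDNA PCR products, change as many bases as possible, and confirm an unchanged translation. Order with automatic optimization disabled, repeat the check, and test function against mock-transfected cells. For studies of native codon usage or RNA regulation, try a low-copy vector instead.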